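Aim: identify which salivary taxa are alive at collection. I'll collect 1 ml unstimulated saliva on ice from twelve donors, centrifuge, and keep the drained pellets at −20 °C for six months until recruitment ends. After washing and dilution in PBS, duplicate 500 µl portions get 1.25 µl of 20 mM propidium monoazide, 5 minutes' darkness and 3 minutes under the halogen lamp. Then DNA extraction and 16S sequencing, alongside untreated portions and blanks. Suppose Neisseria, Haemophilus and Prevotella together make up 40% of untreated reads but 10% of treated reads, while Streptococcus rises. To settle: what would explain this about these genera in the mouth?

The obvious reading is that much of the Neisseria, Haemophilus and Prevotella DNA in saliva comes from dead cells, while Streptococcus is mostly alive.

However, propidium monoazide reports membrane integrity when the dye is added, which here follows six months at −20 °C without cryoprotectant, then thawing. Could that produce a shift this large? Equal damage across taxa would leave proportions unchanged, but these three genera are Gram-negative and tolerate such storage poorly, whereas thick-walled streptococci survive it much better. Falling from 40% to 10% requires their amplifiable DNA to be retained about one-sixth as well as everything else, which freezing could readily cause. Streptococcus would then rise simply because proportions sum to 100%.

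The untreated portions cannot correct for this, because they yield DNA whether or not cells were damaged. Blanks only reveal contamination, and all twelve donors share the same storage bias.

I should treat fresh saliva with the dye and light on the day of collection, then freeze treated and untreated pellets for batch extraction. A heat-killed portion would confirm dye performance, and splitting a few samples for treatment before and after freezing would measure the storage effect.

Under the current plan, selective freezer damage is a likely explanation and cannot be separated from death before collection. The result would not establish that these genera were less viable in the mouth.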